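A runny peptide solution looks like a poorer starting point for a tough material than a firm gel. For some fibres that are polymerised by light, that impression is wrong. Forcing assembly with acid can reduce polymerisation, probably by packing the molecules in an unsuitable geometry.

Chip makers can meet a similar surprise when using gold particles to etch holes in very thin silicon. Ample peroxide sends large particles wandering sideways, probably because oxide bars their descent, while a much leaner bath gives round pores. The chemistries are unrelated, but each rewards restraint.

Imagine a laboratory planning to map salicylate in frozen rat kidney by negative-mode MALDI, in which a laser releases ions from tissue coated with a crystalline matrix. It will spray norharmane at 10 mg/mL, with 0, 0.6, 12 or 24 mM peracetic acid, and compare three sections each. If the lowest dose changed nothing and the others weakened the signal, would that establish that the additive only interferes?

Nothing moderate is being tried, and moderate conditions are where such processes often succeed. Like the acid in the gel or the peroxide in the bath, the additive would be judged largely by its excesses, and the laboratory would forfeit a real gain.

Peracetic acid can double or even triple salicylate signal near 5 mM, although 1 mM does little and 10 mM is worse than omitting it. The crystals are finest and most regular at 5 mM, which probably matters. The exact peak is unknown, so the laboratory should try 2, 3.5, 5 and 7 mM beside plain matrix, on tissue bearing identical salicylate spots. It should then put those sections under a polarising microscope and choose a fine, even coat with a reproducible gain.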